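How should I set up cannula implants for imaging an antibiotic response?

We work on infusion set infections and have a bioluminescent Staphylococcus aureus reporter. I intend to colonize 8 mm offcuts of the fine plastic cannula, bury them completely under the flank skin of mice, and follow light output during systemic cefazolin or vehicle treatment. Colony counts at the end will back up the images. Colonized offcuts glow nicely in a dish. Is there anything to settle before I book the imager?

Your offcuts are narrow, hollow tubes with nothing running through them. Under skin, tissue and immune cells block such bores and probably limit antibiotic entry. Bacteria sheltered there can contribute both light and colonies, so your two readouts could agree that an active drug did nothing.

Cut each offcut open from end to end before adding bacteria, keeping the sizes equal. Coat with serum overnight, incubate with about 10⁶ cells/mL for 90 minutes at 37°C, and rinse. Then implant it with the groove down against the underlying tissue, however tempting it is to aim the groove at the camera. Place vehicle implants identically, with none overturned or overlapping.

Begin cefazolin when untreated colony counts have plateaued. At removal, record position and plugging, average log10 CFU per mouse, and take vehicle minus treated group means.

Support for this precaution is limited, and some drugs may enter whole tubes adequately. A small trial of both shapes, with and without drug, will tell you about yours. A response on opened plastic does not establish that a closed cannula would be cleared.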